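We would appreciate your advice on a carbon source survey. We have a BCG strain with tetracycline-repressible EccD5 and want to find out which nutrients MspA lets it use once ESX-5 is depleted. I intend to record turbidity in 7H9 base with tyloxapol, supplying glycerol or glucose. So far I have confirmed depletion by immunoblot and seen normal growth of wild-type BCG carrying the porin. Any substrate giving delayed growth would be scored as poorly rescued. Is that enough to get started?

A rescue curve reflects both the nutrients a porin supplies and any sensitivity it creates. With ESX-5 under conditional control, MspA can make the usual zinc in 7H9 inhibitory, and the usual copper as well. This can happen without repression and spare wild type entirely, so you could blame a substrate for a delay caused by the base.

Assemble the base yourself without either metal, since removing just copper leaves the problem. Omit iron initially, along with albumin and Tween, and use 0.01% tyloxapol. Growth will be modest, and 40 mg/L ferric ammonium citrate is the first supplement to try.

Establish rescue on 0.5% glycerol first. Compare porin and vector in both backgrounds, with and without repression, under the same antibiotics. The depleted porin strain should match unrepressed controls, while the depleted vector strain stays inhibited and cultures without glycerol do not grow. Recheck EccD5 and confirm that the lipid PDIM is retained.

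Then move to glucose. Support for this comes only from one M. tuberculosis strain on glycerol, so return each metal individually at its 7H9 level on both substrates.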